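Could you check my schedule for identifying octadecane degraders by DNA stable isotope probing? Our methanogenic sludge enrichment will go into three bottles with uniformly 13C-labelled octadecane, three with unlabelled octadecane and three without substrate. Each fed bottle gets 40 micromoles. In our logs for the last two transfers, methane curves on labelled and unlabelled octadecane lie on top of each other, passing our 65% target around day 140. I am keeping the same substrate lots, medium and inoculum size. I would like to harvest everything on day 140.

Day 140 is a sound choice for all the bottles.

A common date causes trouble when a culture runs weeks later on a fully labelled long-chain alkane and the schedule rests only on unlabelled records. The labelled cells then contain too little heavy DNA and represent a different growth stage. Your records cover both forms of octadecane under the conditions you will use, and the curves coincide. You can therefore keep the benefit of three replicates harvested together.

1. Inoculate all nine bottles from one well-mixed parent culture. Add the two substrates in the same way and incubate the bottles side by side.

2. Work out the methane target. Octadecane can yield 13.75 moles of methane per mole, so 40 micromoles gives a theoretical 550 micromoles. Your 65% target is about 358 micromoles above the substrate-free mean.

3. On day 140, measure methane in every bottle before opening it. Subtract the substrate-free mean and divide by 550 micromoles. This documents the conversion of each sample and will reveal a leaking or failed bottle.

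4. Collect the cells from both treatments that day, and extract their DNA with one protocol, keeping the replicates separate.

5. Load similar amounts of DNA onto the density gradients and spin them under identical conditions. Fractionate each gradient, and record the density and DNA content of the fractions.

6. Sequence corresponding fractions from both treatments. Accept a candidate when it is consistently enriched in the heavy fractions of labelled bottles relative to the same densities in the controls. Presence in a heavy fraction is insufficient by itself, because GC-rich DNA is naturally dense.

There is no reason to hold the labelled bottles longer as a precaution. In your culture, that would carry them towards the plateau and give cross-feeding more time to spread the label.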